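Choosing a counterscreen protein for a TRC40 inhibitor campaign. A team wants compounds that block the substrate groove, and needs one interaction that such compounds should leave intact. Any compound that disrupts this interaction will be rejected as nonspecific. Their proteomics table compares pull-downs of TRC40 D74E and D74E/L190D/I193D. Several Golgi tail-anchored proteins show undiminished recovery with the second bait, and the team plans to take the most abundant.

A protein recovered with L190D/I193D may still be sitting in the groove. These substitutions shed ordinary clients but can retain golgins whose transmembrane segments have a central histidine. If you counterscreen with a groove binder, you may reject the very inhibitors you want.

Read each candidate's transmembrane segment and flag central histidines. Do not choose by whether the protein survives TRC40 depletion, since Sec61β has backup routes and still needs the groove for trapping.

Next, pull down D74E, the aspartate mutant and D74E/L190K/I193K in parallel, with empty-vector and wild-type controls. Use ultracentrifuged cytosol free of detergent and crosslinker. Blot, normalize client to bait, and compare with D74E.

Reject any candidate that the lysines displace. Golgin-84 behaves this way, suggesting charge-sensitive groove binding. A protein retained by both mutants, as CASP is, makes a better provisional choice, although its binding site remains unproven.

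The histidine pattern comes from only a few related proteins, so test every candidate directly, and mutate the residue if you need to establish its role.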